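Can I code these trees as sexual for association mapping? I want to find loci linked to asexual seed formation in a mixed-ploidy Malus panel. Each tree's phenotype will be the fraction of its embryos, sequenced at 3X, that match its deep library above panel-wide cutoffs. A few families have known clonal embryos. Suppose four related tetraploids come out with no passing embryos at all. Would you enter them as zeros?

A low match score comes from two sources, real genetic difference and genotyping error. In some tetraploid apples, for reasons still unknown, low-coverage error alone makes a tree fail against its own deep library. Its clones then look outcrossed. False zeros in related trees could hide a real association or point you to loci that merely track the error.

What matters most is whether each mother's own DNA passes, so prepare two 3X replicates per mother alongside her embryos, from separate extractions if possible.

Call shallow genotypes with at least 10 reads for diploid mothers' families, 11 for triploids and 12 for tetraploids, and use 15 for deep libraries. Thin to one SNP per 1,000 bp. Compute each sample's match separately at maternal homozygous and heterozygous sites, with at least 50 of each.

Next, compare replicates across mothers, including a normally behaving tetraploid. One poor replicate calls for a repeat. Two call for checking the deep library's identity and reviewing mapping and calling. Mothers whose gap survives go in a separate group.

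For each group, derive the two cutoffs by quantile regression at the fifth percentile, using replicates and any known clonal embryos. The heterozygous cutoff should depend on coverage and take its baseline from those clones. If a group has none, lower that cutoff by the difference between ordinary replicates and known clonal embryos. This can be around one point, possibly too small for affected trees. Count embryos passing both as putative clones, remembering that each cutoff rejects about 5% of real ones.

Check unusual families with a flow cytometric seed screen. It usually agrees with sequencing, though it may give false positives, and recalibrated sequencing may still find no clones where cytometry indicates some. How often the looser cutoffs call false clones isn't established.

Enter zeros for trees whose replicates agree with the pool. For those whose replicates fall well short, leave the phenotype missing until cytometry or deeper genotyping backs it.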